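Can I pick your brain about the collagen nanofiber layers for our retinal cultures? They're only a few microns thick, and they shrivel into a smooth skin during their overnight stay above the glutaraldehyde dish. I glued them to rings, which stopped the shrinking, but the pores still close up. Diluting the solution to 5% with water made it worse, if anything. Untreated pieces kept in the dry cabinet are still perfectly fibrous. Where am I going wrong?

The likely culprit is water evaporating from the dish. Electrospun collagen is often largely denatured, so it swells and fuses in humid air before it crosslinks. Diluting gave you less crosslinker and just as much moisture. A scrap left over plain water should collapse the same way.

Keep the rings, but immerse the dry layers overnight in 0.5% glutaraldehyde made up in absolute ethanol, in a hood. Check that your glue survives ethanol first. Rinse in ethanol, rehydrate gradually, quench in 0.1 M glycine for an hour, and wash well.

If you'll be immunostaining, or the pores still close, use 50 mM EDC and 20 mM NHS in 95% ethanol overnight, which avoids glutaraldehyde's autofluorescence.

If you need vapor, try spinning onto a thick polyvinylpyrrolidone fiber mat, which seems to absorb moisture and washes away afterward. It's a gelatin method (90 minutes over 25% glutaraldehyde), unproven for collagen, so compare with an unbacked piece.

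Test a piece overnight in warm medium, and critical point dry it for SEM, because air drying can recreate that skin.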